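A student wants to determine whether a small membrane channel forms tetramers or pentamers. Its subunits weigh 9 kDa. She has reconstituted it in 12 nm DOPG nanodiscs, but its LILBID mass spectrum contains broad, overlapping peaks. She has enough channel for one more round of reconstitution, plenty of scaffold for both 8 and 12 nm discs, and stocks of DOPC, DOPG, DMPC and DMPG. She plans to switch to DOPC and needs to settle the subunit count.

**Question 1. Is DOPC likely to make the oligomers easier to assign?**

It probably will not. Attached lipids broaden peaks, and replacing an anionic, hydrogen-bonding headgroup sounds like a way to shed them. However, dioleoyl PC, PG and PS leave nearly equal numbers on the scaffold, roughly twenty per monomer as judged by peak width. The scaffold mainly touches lipid tails, which is a possible but untested explanation.

**Question 2. Which preparation deserves her remaining protein?**

DMPG is the best candidate. Moving PG to short saturated chains cuts retention almost in half. DMPC offers little benefit, because PC stays high with dimyristoyl, dipalmitoyl or dioleoyl chains. If the channel fits, an 8 nm disc should remove a few more lipids, but the lipid choice matters most.

**Question 3. How should she verify the choice and reach an assignment?**

1. She should assemble empty DOPG and DMPG discs and check their homogeneity by size exclusion. Scaffold trimers or tetramers in later spectra also warn of poor assembly.
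2. She should measure them in negative-ion mode in 50 mM ammonium acetate near pH 7, increasing the laser energy until monomers show resolved adducts. She then holds that energy for all samples, including bare scaffold.
3. Using full widths at half maximum in daltons, she calculates N = (width with lipids − bare width) / lipid mass, taking 775 Da for DOPG and 667 Da for DMPG. This describes spread. A true mean requires the centroid shift divided by lipid mass.
4. She should compare N with the resolved adducts and disregard differences of one or two unless replicates support them.
5. If DMPG narrows the peaks, she can reconstitute the channel in it and confirm activity, since headgroups can alter function and oligomeric state.
6. She can then look for adduct series starting at 36 or 45 kDa, allowing for charge and any attached scaffold.

Empty discs are only a guide, because the channel may have specific lipid-binding sites of its own.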